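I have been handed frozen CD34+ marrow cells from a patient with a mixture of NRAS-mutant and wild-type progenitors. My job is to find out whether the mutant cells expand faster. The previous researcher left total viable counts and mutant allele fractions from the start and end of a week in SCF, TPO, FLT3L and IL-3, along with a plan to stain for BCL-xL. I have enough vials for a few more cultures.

Those files can tell me only who did better in that cocktail. In iPSC-derived progenitors, heterozygous KRAS(G13C) can improve survival and cycling in SCF plus FLT3L, yet reduce yield relative to wild type when IL-3 is there. I have primary cells and a different RAS gene, and other labs' experience is mixed, so I need to test the direction myself.

My priority is to split one thaw equally among SCF plus FLT3L, the same pair with IL-3, and all four cytokines. On days zero and seven, I will calculate total cells as viable events × beads added / bead events and genotype the live cells. If the mutation is heterozygous and the locus is diploid, the mutant cell fraction is twice the allele fraction. That gives me each genotype's count and fold expansion. I will divide mutant expansion by wild-type expansion, see whether IL-3 moves that ratio below one, and repeat with another vial.

I also want separate EdU and Annexin V/7-AAD readouts, with dying cells included, although these will describe the whole mixture. BCL-xL cannot decide the matter, because survivors may express plenty while their population loses ground.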